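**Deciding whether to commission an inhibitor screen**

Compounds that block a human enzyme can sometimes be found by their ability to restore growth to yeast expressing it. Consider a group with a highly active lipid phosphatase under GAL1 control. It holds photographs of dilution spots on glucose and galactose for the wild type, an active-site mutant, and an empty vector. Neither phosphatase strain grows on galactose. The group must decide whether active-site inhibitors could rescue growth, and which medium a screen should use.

Before cancelling the screen, compare the strains on glucose. Repressed GAL1 may still supply enough potent enzyme to inhibit growth, while full induction can make even a mutant's trace activity overwhelming. If only the wild type grows poorly on glucose, across independent transformants at matched densities, catalysis is implicated. Pilot the screen at that low expression level, since galactose could conceal even a good inhibitor. If both grow normally on glucose, test intermediate expression before deciding. Residual activity remains an inference until the mutant is assayed, because excess protein can itself be harmful.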